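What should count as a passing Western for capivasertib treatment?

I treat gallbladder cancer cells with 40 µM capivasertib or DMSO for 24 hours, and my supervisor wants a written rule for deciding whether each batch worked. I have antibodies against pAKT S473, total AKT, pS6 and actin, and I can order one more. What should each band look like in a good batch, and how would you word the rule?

Best answer: Most people would start with "pS6 falls while total AKT stays constant." However, a day of capivasertib at 25–50 µM can lower AKT protein itself, so that rule could reject good batches and favor weakly treated ones.

Order pPRAS40, since pS6 is an indirect readout, and write: "Pass if pS6/actin is below matched DMSO, confirmed by lower pPRAS40, with even actin. Reduced total AKT is acceptable but not required."

For every band, divide its actin-normalized signal in treated cells by that in DMSO. Run about three independent pilots, checking viability alongside, and set numerical limits from the treated values and the scatter among DMSO replicates. Make sure treated pilots pass and DMSO against DMSO fails, then fix the limits before collecting phenotype data.

Expect pAKT to rise even though the drug-bound kinase is inactive, but let your pilots set the direction, because it falls in some settings with this inhibitor class. Avoid relying on pAKT/total AKT, whose denominator may shrink. If everything fades, including actin, suspect underloading, degradation or cell death.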